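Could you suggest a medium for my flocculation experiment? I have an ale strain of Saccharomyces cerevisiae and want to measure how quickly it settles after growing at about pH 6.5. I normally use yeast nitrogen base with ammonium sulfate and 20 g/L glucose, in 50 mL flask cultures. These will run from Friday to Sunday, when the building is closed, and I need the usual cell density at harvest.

The nitrogen source largely sets which way a yeast culture's pH moves: down with ammonium, up with urea. Switching completely to urea can slow growth badly, so give your strain 2.5 g/L urea plus 2.5 g/L ammonium sulfate in place of its present nitrogen. With the two mostly offsetting each other, 14.2 mM Na₂HPO₄ and 2.9 mM citric acid should suffice. Resist adding more, since roughly 35 mM already prolongs lag at pH 7. Set the pH, then sterilize by filtration. This recipe comes from laboratory strains, so check your ale yeast's growth and pH on weekdays first.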